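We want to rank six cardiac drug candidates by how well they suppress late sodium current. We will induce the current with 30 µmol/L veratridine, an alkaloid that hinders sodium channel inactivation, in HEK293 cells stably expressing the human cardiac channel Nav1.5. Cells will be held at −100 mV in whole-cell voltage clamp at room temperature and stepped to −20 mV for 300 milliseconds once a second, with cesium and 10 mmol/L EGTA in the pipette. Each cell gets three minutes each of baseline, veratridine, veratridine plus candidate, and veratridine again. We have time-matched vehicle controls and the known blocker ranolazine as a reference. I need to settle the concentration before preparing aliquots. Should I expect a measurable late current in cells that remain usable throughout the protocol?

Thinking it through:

The signal we need is inward current remaining late in the 300 millisecond step, after the normal transient has died away. Stable Nav1.5 lines usually give peaks of several nanoamperes, so a sustained component of only a few percent would be tens to hundreds of picoamperes, comfortably above whole-cell noise. Veratridine lowers the conductance of the channels it modifies but keeps them open far longer, and 30 µmol/L is within its usual working range. Cesium suppresses potassium currents that might obscure the result.

Veratridine binds mainly to open channels, so we should consider whether the protocol opens enough of them. Holding at −100 mV leaves a substantial fraction available, −20 mV activates them strongly, and 700 milliseconds between steps lets most unmodified channels recover. Three minutes supplies 180 pulses, which should be ample for the effect to develop.

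Sodium loading is the most obvious threat to the cells. A late current of 200 picoamperes for 300 milliseconds carries 60 picocoulombs, or about 0.6 femtomoles, adding roughly 0.3 mmol/L per pulse to a two-picolitre cell. Peak and tail currents add more, but exchange with the pipette continually removes sodium, so accumulation should stay modest. The clamp also prevents the sustained depolarisation that harms intact excitable cells, and 10 mmol/L EGTA buffers any secondary calcium rise.

That leaves drift over the recording. Twelve minutes is an ordinary duration for HEK293 cells at room temperature. Rundown or a slowly growing veratridine effect would appear in the time-matched controls, while ranolazine and the final veratridine period help distinguish block from deterioration.

Yes, we should expect a measurable late current, with most well-sealed cells remaining usable throughout. That seems very likely under these conditions, so we can prepare the aliquots for 30 µmol/L and run the protocol as it stands.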